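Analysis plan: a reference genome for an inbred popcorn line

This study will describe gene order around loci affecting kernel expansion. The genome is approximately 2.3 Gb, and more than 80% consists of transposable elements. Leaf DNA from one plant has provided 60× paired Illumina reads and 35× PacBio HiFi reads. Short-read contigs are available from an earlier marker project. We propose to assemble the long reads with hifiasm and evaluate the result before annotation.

Assembly will proceed directly from the long reads, as proposed. Repeat content this high calls for extra preparation when long reads are sparse and noisy, and a hybrid assembler such as DBG2OLC must rely on short-read contigs to detect overlaps. Collapsed repeats then create false links, and the contigs should first be screened by depth and length. Our 35× HiFi reads are deep and accurate enough to be overlapped with one another. The existing contigs will play no part in assembly and need no screening.

We will run hifiasm with duplicate purging disabled, as is appropriate for an inbred line, and report contig N50 and total length relative to the expected genome size.

Because incorrect joins and duplicated sequence can raise those values, we will also report complete and duplicated BUSCO genes. The Illumina reads will be aligned to assess proper pairing and the distributions of depth and insert size. At each target locus, HiFi alignments will be inspected for continuous support before gene order is described.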